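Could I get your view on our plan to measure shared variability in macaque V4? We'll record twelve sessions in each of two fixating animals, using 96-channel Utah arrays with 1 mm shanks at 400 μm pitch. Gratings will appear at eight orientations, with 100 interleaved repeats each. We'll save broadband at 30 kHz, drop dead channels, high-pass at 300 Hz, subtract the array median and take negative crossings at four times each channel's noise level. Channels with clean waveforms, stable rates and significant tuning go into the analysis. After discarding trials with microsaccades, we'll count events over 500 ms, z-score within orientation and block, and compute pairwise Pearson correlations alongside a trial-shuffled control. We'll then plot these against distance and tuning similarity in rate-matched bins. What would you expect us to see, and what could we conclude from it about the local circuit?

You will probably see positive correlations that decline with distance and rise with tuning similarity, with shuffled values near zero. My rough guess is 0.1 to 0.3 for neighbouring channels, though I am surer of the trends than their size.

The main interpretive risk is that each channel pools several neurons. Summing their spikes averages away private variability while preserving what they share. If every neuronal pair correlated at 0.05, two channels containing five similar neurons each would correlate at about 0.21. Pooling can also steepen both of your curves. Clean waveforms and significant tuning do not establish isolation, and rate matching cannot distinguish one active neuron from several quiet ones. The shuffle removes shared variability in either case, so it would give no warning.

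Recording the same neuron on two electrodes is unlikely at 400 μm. Two electrodes can share voltage without sharing a neuron, though, so it matters what is left after the median is subtracted. Any background that is regional, or unequal in size across electrodes, partly remains and could trigger simultaneous crossings. If a tenth of each channel's events arose that way, a true correlation of 0.10 would read about 0.19. The other nine tenths would still supply good waveforms and tuning, and the shuffle would give no warning.

Go ahead with the recordings, but change the detection. Estimate the covariance between channels from stretches without spikes, use it to whiten the broadband, and then take crossings. Confirm that coincidences within half a millisecond end up near the chance level set by the firing rates. Compare the curves before and after at matched rates, since losing spikes also lowers correlations.

If the trends persist, you can conclude that nearby, similarly tuned multiunit sites share more variability. Single-neuron values and the circuit responsible would remain open.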